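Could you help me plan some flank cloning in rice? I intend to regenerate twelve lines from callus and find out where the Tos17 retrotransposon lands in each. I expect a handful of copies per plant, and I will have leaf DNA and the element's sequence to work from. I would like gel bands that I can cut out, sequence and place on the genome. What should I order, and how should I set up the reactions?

Start with a two-round PCR using tailed primers, with no adapters or nested oligos. It gives true junctions for maize Ac, but its specificity in rice is not established, so run each primer alone beside the pair.

Order an outward-facing Tos17 primer that anneals at 72°C and carries a 19-base 5' tail. Also order several walking primers, each comprising that tail, ten degenerate bases and a six-base 3' palindrome, to try separately.

Mix 30–40 ng DNA with 0.2 µM Tos17 primer and 0.3–0.5 µM walker. Run about 20 linear cycles annealing at 72°C, then one to three permissive cycles at 55–65°C. Dilute every reaction, controls included, 20- to 30-fold into fresh mix with 0.4 µM tail primer. Give these 23–29 cycles, annealing and extending at 70–72°C.

Faint control smears are fine. For walker-only bands, first try fewer permissive cycles or another walker. Clone and sequence Tos17-only bands before redesigning that primer. If only the pair gives bands, clone a few, confirm that Tos17 sequence continues beyond the primer into a flank, and process all twelve lines.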